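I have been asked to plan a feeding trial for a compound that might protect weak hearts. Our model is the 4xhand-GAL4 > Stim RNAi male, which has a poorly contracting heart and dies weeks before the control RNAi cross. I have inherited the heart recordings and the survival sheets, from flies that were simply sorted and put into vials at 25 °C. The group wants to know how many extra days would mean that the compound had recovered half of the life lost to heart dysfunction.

Normally I would subtract the knockdown median from the control median and halve the gap, but that charges every early death to the heart. The hand gene is also expressed in the wing hearts, and this knockdown leaves wings blistered or torn, which probably gets flies stuck in the food. Our controls have good wings, so they cannot cancel that hazard. The gap could be about two and a half times too large. Half of it would then be more than even a complete cardiac cure could deliver.

I need a new baseline from flies without wings.

1. I will collect adults on their day of eclosion and count age from then, since knockdowns may emerge a day late.
2. I will separate the sexes and log wing damage by genotype. Keeping only undamaged flies could select for weak knockdown, so the damaged ones stay in.
3. That same day, I will cut both wings near the hinge on knockdowns and controls alike, using spring scissors and equally brief CO₂. The thorax, legs and halteres must stay unharmed.
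4. After recovery, I will keep up to ten per vial at 25 °C, transferring them and recording dead or stuck flies every three days.
5. I will run at least three independent cohorts of about 30 per genotype, with winged siblings alongside.
6. For each cohort, I will subtract the wingless knockdown's Kaplan–Meier median from the wingless control's. Half the average deficit is our target.

Clipping cannot exclude other tissues that express the driver, so I will also knock down Stim with tinC-GAL4, which spares the wings, and compare survival and contractility. A similar deficit would support the target. The inflation estimate rests on little evidence, so I cannot just divide the old numbers by it. In the feeding trial itself, every arm gets clipped.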